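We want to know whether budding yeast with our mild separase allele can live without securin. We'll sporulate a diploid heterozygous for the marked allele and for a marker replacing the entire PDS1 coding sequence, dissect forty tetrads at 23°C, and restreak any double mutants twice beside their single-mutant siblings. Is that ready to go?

The familiar concern is that securin mutants are temperature-sensitive, but 23°C is permissive.

Any claim of life "without" a protein makes me ask whether some is left, since a small residue can support a large effect. A securin degron, for instance, can leave 10–20%, probably enough to activate separase though not to restrain it. A weak separase allele can then improve growth, even if it would sicken a true null.

That requires a continuing source of securin. Your segregants will have no coding sequence, and protein inherited from the diploid will be diluted away as colonies form. Double mutants that keep growing really are living without it. Go ahead with the dissection, and score viability against the siblings as planned.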